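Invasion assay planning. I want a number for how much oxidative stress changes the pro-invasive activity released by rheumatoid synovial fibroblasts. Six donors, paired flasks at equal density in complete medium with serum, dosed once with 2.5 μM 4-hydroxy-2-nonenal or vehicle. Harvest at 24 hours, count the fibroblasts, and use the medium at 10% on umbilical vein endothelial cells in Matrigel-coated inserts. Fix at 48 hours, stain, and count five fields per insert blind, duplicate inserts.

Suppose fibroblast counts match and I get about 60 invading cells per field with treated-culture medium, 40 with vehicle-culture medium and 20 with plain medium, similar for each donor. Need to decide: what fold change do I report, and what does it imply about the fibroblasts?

Plain medium gives 20 cells per field, so that much invasion happens without any fibroblast contribution. Vehicle-culture medium adds 20 cells above this baseline, and treated-culture medium adds 40. The ratio for fibroblast-dependent invasion is therefore (60 − 20)/(40 − 20) = 2, whereas total invasion rises by 60/40 = 1.5. Matching fibroblast counts mean that cell number doesn't explain the increase.

Could leftover 4-hydroxy-2-nonenal be stimulating the endothelial cells directly? Even with no loss, the tenfold dilution caps it at 0.25 μM. In practice, this aldehyde reacts with serum proteins and is metabolised by cells within minutes to hours. After a single dose and 24 hours in culture, free compound should be far below that ceiling, roughly low nanomolar at most. That is too little to plausibly double the response, so carryover doesn't change my reading.

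I'll calculate the baseline-subtracted ratio for each donor, averaging fields and duplicate inserts first, and give a confidence interval with n = 6. The ratio describes activity at 10% conditioned medium, since invasion needn't scale linearly with the concentration of any secreted factor.

I'll report a twofold increase in fibroblast-dependent invasion above baseline, with the raw counts and the 1.5-fold rise in total invasion alongside. This oxidative stress treatment makes rheumatoid synovial fibroblasts release more pro-invasive activity per cell.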